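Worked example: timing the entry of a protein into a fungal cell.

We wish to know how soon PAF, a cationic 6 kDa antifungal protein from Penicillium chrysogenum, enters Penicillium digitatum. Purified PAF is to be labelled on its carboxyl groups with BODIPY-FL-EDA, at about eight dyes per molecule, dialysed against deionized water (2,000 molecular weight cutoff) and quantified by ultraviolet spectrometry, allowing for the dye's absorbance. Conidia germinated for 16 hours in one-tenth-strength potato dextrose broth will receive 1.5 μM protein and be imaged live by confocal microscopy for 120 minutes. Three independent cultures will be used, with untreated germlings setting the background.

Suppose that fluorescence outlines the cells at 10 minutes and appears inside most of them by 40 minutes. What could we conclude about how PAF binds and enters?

I first ask what dye labelling assumes. It works well on large proteins such as antibodies, where a few dyes barely change the surface. PAF has only 55 residues and about nine carboxyl groups, so eight dyes would modify nearly all of them. Each coupling replaces a negative charge with a neutral, hydrophobic group, raising the net charge from roughly +5 to +13 and adding about 40% to the mass.

Is that enough to matter? I think so, because charge and hydrophobicity govern how cationic proteins stick to walls and cross membranes, especially in dilute broth with little salt to screen them. The conjugate could bind more strongly, aggregate or permeabilize cells, and untreated germlings would reveal none of this. Free dye worries me less, since thorough dialysis should remove most of it.

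I could conclude that this heavily modified conjugate coats cells by 10 minutes and that its fluorescence is inside by 40, but I could not assign that timing or route to native PAF. I would relabel at about one dye per molecule or less, confirm that growth inhibition matches unlabelled PAF, and image with propidium iodide to detect membrane damage. Immunostaining cells given unlabelled PAF would check the timing independently.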